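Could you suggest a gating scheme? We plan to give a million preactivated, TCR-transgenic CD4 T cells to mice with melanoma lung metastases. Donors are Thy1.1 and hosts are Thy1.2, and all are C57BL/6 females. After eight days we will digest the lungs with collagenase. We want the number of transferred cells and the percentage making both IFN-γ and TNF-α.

Most people would ask about rejection first, but matched sex and background make that unlikely. I would think harder about identifying cells after they have had time to change. Any compulsory trait excludes the real cases that lack it, leaving a sample that looks more conventional than it should. The genome annotator Prokka, for instance, discards protein genes that overlap a predicted RNA, so a real gene in an unusual position appears absent.

Your tempting requirement is CD4. In this model, a large fraction of lung donors lack it within a week. They are more cytotoxic and less often make both cytokines, so a CD4 gate would lower your count, hide killing capacity and inflate your percentage.

Skip CD4 enrichment. Gate live singlets and then Thy1.1, placing the boundary with tumour-bearing mice given no cells. Use that entire population for your count and cytokine percentage, and split by CD4 afterwards. Take the subset proportions from an unstimulated aliquot, since restimulation itself lowers CD4, and report each subset alongside the total.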